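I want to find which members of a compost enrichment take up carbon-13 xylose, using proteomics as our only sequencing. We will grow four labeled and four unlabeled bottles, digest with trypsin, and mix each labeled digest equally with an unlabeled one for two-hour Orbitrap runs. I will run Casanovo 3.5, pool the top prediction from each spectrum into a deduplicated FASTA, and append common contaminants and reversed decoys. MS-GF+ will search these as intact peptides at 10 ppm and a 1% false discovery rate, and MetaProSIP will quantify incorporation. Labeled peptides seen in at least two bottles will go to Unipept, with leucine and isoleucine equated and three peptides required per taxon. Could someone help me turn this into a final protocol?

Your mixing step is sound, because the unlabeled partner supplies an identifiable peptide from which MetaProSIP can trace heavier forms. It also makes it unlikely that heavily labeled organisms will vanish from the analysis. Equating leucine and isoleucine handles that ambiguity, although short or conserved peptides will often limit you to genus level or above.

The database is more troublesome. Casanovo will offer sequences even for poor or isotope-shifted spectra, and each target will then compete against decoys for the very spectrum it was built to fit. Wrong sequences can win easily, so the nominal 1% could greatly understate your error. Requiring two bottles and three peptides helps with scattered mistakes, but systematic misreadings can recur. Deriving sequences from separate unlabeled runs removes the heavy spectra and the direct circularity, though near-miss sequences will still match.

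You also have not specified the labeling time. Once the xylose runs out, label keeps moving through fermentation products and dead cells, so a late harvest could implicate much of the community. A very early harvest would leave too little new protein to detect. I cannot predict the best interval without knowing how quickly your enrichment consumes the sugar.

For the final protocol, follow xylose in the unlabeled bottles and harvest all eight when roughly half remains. Before building the FASTA, ask what happens when a true peptide and its near miss are both in it. Only one can win each spectrum, and the variant fitted to that spectrum may score higher. Its label then goes to the wrong taxon or to none, and discarding the match afterward does not bring back the correct one. Doubtful predictions therefore have to go before the search.

How strict to be cannot be worked out and is suggested only by a small amount of experimental data on Casanovo. Even 0.95 can admit harmful competitors, and a cutoff near 0.99 tends to recover more correct labeled peptides than it loses. Pool predictions scoring above 0.99, add contaminants and decoys, and search as planned. To check this on compost, repeat the full search at 0.9, 0.95 and 0.995, keeping whichever database gives the most labeled peptides that recur in two bottles and match plausible organisms. Apply your Unipept rules, describe the 1% as nominal, and report the taxa as assimilating xylose-derived carbon.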